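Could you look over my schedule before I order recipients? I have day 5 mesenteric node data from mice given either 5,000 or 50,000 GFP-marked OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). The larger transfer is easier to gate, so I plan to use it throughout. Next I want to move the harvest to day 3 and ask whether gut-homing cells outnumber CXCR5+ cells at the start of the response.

Keep your 5,000-cell arm, because day 5 data cannot justify dropping it. On day 3, a 50,000-cell transfer produces a greater α4β7+ fraction, and two days later that difference has faded. Rivalry for antigen-presenting cells sounds as though it should suppress the marker, but here you get more. Since CXCR5+ frequency does not detectably follow dose, your comparison would tilt toward gut homing.

Order enough recipients for 5,000, 50,000 and 200,000 cells at both harvests, and immunize them all alike. Acquire as much of each node sample as possible, as early blood will be too sparse at the lowest dose. For each marker and harvest, take the larger transfer's percentage minus the smallest transfer's, and use confidence intervals to judge whether the gap closes.

Faster departure after small transfers is an unlikely explanation. You can check each subset by dividing donor cells per gram of terminal blood by donor cells in nodes, a rough proxy that should be similar across groups.

Base your early conclusion on the lowest dose you can gate reliably. Stable CXCR5 staining will not establish that later germinal centers are unaffected.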